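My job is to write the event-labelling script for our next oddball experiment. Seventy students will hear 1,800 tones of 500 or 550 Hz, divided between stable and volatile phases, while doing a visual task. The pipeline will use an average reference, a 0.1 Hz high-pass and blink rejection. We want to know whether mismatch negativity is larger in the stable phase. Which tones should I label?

Whatever I choose will act as a sieve, and what passes through must support a comparison of two subtractions. A fine sieve is tempting because each survivor is a cleaner example. But four thin averages each bring their own error, and together they can swamp a small modulation while the underlying effect stays obvious.

If I copied the customary requirement of five identical predecessors, I would have some 50–60 trials in each combination of tone type and phase, and fewer after blinks. With the drift our filter lets through, that is marginal. My script could make a context-sensitive response look indifferent to context. Harder filtering might help, but could also distort the waveform.

So I will require just two identical predecessors. That is known to work better than five for this interaction, though it hasn't been shown to be optimal. A pitch change after a run of at least two gets the deviant label, and the third tone of each run gets the standard label, in every phase. The script will print all four counts from our real sequence, and save preceding run lengths so that I can match them across phases. Before recording starts, I will register two as primary and five as the sensitivity analysis.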